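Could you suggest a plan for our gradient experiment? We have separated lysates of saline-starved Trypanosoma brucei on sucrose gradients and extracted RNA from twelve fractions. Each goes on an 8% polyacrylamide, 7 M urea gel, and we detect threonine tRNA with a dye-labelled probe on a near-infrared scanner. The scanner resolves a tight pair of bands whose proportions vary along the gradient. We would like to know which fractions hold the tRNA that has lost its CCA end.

Identify both bands by their 3′ ends before scoring any fraction. On this gel, tailless threonine tRNA from starved T. brucei migrates above the intact form, although it is three nucleotides shorter. Fluorescent detection does not change that, so following the faster band would map the wrong species.

Take a fraction containing both bands, deacylate the RNA, and incubate it with CCA-adding enzyme, CTP and ATP. Run it beside a no-enzyme control. Expect the upper band to move down to the mature position. If it does, and tail sequencing and a refeeding control agree, follow that band across the gradient.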